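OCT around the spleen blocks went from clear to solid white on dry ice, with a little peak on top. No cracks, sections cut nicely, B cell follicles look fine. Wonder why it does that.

That's completely normal. OCT is mostly water with dissolved polymers, and freezing creates many tiny ice crystals that scatter light, so it turns white for the same reason snow does.

The peak forms because water expands as it freezes. The block solidifies from the bottom and sides, pushing the remaining liquid up in the middle until it freezes into a point, as sometimes happens with ice cubes.

With clean sections and good follicles, there's nothing to change. Fully white is a handy sign that freezing is nearly done, so give the blocks a few more minutes, then wrap them tightly and store at −80 °C to keep them from drying out.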